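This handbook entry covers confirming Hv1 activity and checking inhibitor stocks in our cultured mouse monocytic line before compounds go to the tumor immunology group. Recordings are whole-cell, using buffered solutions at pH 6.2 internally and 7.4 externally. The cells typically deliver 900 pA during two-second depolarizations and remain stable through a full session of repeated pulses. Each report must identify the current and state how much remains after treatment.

Standard step-and-tail testing fails when leak overwhelms tiny tails, as in fragile, tumor-sorted monocytic cells below 100 pA. This line sustains 900 pA, so use the standard procedure.

1. Record leak-subtracted voltage steps, because they reveal activation kinetics.
2. Measure tail reversal at two bath pH values, because a shift approaching −59 mV per unit increase supports proton selectivity.
3. Divide plateau current in drug by baseline, and compare with time-matched vehicle to account for rundown.
4. Recheck reversal in drug, because altered internal pH can imitate block.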